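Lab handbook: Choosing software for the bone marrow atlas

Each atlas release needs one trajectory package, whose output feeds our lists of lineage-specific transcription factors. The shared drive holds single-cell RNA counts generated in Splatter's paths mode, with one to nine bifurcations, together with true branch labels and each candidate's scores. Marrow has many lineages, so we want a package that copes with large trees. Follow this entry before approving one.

1. For each simulated tree, calculate the fraction of nearest-neighbour edges joining branches with no shared branchpoint, in normalized expression and each embedding. Splatter's branches can fold back, increasingly so in larger trees. Overlap everywhere implicates the simulation.
2. Rank packages only at sizes where these short-circuits are rare, reporting the rest separately. Overlap hurts some packages much more than others, so the raw scores could eliminate a good one.
3. Repeat the check and ranking with another simulator, such as PROSSTT. Approve a winner only if its lead persists, because otherwise the lead may be simulator-specific.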